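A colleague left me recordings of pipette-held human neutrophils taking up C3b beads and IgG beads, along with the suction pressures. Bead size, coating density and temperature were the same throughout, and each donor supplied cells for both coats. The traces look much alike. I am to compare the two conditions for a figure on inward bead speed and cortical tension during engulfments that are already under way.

Does the resemblance between these traces hide anything that matters for my figure? It would if I were using it to say how often a bound bead gets taken in. Pipette delivery can make these opsonins look equivalent even though C3b beads are more often left outside in suspension. But the figure concerns the mechanics of engulfment in progress, and that is what this instrument measures well. I can use the recordings as they are.

I will track each bead's position, take the slope over its inward movement, and apply the same start and end criteria to both coats. Cortical tension comes from the suction pressure and the cell and pipette geometry, through our usual Laplace calculation. I will align the traces at the onset of pull-in, summarize them by donor, and report paired differences with confidence intervals.

If the values agree, the caption will say that speed and tension were similar during engulfment by pipette-held cells. That answers the request, and I have no reason to add a suspension experiment.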